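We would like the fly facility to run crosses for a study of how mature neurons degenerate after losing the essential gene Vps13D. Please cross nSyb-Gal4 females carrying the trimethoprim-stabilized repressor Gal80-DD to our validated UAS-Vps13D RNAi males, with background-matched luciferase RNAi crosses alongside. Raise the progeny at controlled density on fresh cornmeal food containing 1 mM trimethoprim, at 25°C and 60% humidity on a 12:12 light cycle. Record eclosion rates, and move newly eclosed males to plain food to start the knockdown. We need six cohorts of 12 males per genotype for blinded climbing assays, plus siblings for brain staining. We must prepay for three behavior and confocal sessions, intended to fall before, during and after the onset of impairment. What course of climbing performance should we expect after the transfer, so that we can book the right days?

The schedule assumes that knockdown begins at transfer, but Gal80-DD is stable only while trimethoprim is present, and these animals stop eating as wandering larvae. They then spend four to five days at 25°C without a fresh dose. A pupa excretes little, so some drug may carry over, but I can't assume that enough remains in the brain. Meanwhile nSyb-Gal4 is active as the adult circuits form, so Vps13D could begin falling days before eclosion.

That matters because a fly climbs poorly whether its neurons have degenerated or never matured properly. Vps13D supports mitochondrial maintenance and clearance, which neurons are likely to need during remodeling. Enlarged mitochondria in an adult brain would be similarly ambiguous about when the damage began. Reduced eclosion would warn us, but normal eclosion would not clear the design, since a fly can emerge with a compromised nervous system. Pupal deaths could even hide the problem by leaving us the least affected males.

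I am less worried about the antibiotic itself, genetic background or crowding, because the luciferase crosses share the food, background and density. Those controls cannot tell us when repression lifts, however, and neither can the earlier validation of the RNAi.

If repression fails in pupae, I would expect climbing to be below control within the first day or two and probably to worsen, leaving you no session before onset. If enough drug persists, I would expect normal climbing at first, then a decline over days to weeks as the drug clears and existing Vps13D turns over. I think early knockdown is a substantial risk, though I can't say it is certain, and nothing here fixes an onset day reliably enough to put money on it.

I would therefore hold the prepayment while we run one small pair of crosses exactly as you describe. We would stain brains on the day of eclosion for mitochondrial abnormalities, and test climbing on day one and every two or three days afterward. If the flies start out normal on both counts, book day one, the observed onset and about a week later. If they are already affected, no choice of dates will isolate adult degeneration, and we should move to temperature-sensitive Gal80, which holds through metamorphosis without feeding.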